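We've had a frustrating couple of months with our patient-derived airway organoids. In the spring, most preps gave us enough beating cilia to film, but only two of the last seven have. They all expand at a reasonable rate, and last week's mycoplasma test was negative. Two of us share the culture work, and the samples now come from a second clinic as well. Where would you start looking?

I'd start with the second clinic, since it's the clearest change, though a reagent that changed around the same time could look identical. List every prep since spring with its clinic, sampling site, diagnosis, transit time, operator, passage and reagent lots. Seven preps won't prove much, but failures from the original clinic would shift my attention to the lab.

If the failures follow the new clinic, ask exactly how they collect and ship. Nasal samples can expand well yet ciliate poorly under a bronchial protocol, and delays or inflamed tissue may also hurt. Agree on one sampling site and method, with chilled transport and processing within 24 hours. Check the referrals too, because patients with primary ciliary dyskinesia may have immotile or very few cilia. If the failures are nasal and solid, with little room for cilia, try opening their lumens with four days in Advanced DMEM/F-12 without growth factors or inhibitors before differentiating. This doesn't help in every lab, so compare it with a direct switch.

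If they follow the date, suspect the differentiation medium or a new matrix lot, as good expansion says little about either. Make fresh medium with new supplements and, if you use it, new DAPT. If they follow the operator, watch each other do a split and a medium switch. Seeding density, passage number and carryover of expansion medium drift easily, so write down what you agree on.

The most useful experiment is to thaw an early passage spring line that ciliated well and run it beside a recent failure, with each of you culturing both in current and fresh medium. If only the spring line works, look at the samples. Rescue by fresh medium implicates the reagents, and a difference between you implicates handling. If everything fails, test another matrix lot and check the incubator's temperature and CO2 independently.

Meanwhile, look at a failed prep at 37 °C and stain it for acetylated tubulin. Absent cilia suggest failed differentiation, whereas plentiful but still cilia suggest imaging conditions, trapped mucus or the patient's disease. For precious samples, freeze early vials and fall back on four weeks at air-liquid interface on Transwells.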